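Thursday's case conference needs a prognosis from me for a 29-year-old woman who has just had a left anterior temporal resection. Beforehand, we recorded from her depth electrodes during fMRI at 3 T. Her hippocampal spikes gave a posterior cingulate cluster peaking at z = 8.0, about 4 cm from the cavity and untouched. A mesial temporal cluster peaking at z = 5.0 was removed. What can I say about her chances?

These maps come from tissue with metal in it. Each contact dims the signal for about 1.75 cm, so her real focus could have slipped into second place. Predicting failure from the cingulate peak would put too much trust in that ranking.

I will first confirm that both clusters are positive responses surviving z > 3.1 and cluster P < 0.01. Medium confidence needs the top two peaks to satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Hers give about 2.5, so the map qualifies.

Had no significant cluster been removed, I would warn of a poor outcome. Because a weaker one was removed, her map is partially discordant, and such patients often do well. I will write "indeterminate", despite the 4 cm, since the evidence is too slight to write "favourable".

Before Thursday I will try other thresholds, see whether the temporal cluster adjoins contacts, and review any other confident maps of hers. Centres report mixed results, so I should also look up how our own similar patients fared.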